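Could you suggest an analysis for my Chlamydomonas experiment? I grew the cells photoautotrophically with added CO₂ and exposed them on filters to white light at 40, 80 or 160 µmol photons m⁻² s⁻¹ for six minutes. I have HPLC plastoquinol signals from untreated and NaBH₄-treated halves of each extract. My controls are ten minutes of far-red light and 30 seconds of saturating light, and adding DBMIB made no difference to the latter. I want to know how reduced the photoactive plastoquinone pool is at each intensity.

Most people would first call the far-red control 0% and the saturating control 100%, and blame anything higher on error. However, your saturating control is not a ceiling. It may reduce about half of total plastoquinone, while minutes of moderate light can reduce about two-thirds. DBMIB confirms only that the rapidly accessible pool was saturated. Longer exposures probably involve exchange with stored plastoquinone, although this has not been observed directly.

Start by calculating F, the untreated plastoquinol signal divided by the NaBH₄-treated signal. Make this reduced fraction of total plastoquinone your main result, and show both controls beside it, along with the spectrum, intensity and duration.

Next, calculate 100 × (F − F_ox)/(F_red − F_ox), where F_ox is the far-red value and F_red the saturating value. Label it an index and keep values above 100%. Even lower values may not be literal thylakoid percentages. Propagate the uncertainty of both controls, since the denominator may be only about 0.3.

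If samples overshoot, run a time course and track total plastoquinone per cell to test for recruitment or synthesis.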